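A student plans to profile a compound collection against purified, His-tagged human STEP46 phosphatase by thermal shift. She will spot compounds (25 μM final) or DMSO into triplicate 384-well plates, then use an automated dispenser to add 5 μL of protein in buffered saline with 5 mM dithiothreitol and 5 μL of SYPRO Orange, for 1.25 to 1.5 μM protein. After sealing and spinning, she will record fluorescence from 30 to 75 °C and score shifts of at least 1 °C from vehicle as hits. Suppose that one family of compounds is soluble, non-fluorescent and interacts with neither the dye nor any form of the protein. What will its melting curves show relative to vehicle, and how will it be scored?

SYPRO Orange fluoresces weakly in water and brightly when bound to hydrophobic surfaces. As STEP46 unfolds, the signal rises, then usually falls as the protein aggregates. A ligand moves the midpoint by binding the folded and unfolded states to different extents. A compound that binds neither has no direct way to move it, and these compounds also cannot contribute fluorescence, precipitate or dye binding. Any apparent shift would have to arise indirectly.

One route is a difference in solvent, since DMSO can alter protein stability. However, 25 μM from a typical 10 mM stock gives only 0.25% DMSO, and equal spotting volumes cancel its effect. The compound itself is too dilute to change the pH or ionic strength of buffered saline appreciably. Even a coloured compound that absorbed some light would mainly reduce the height of the curve, leaving its midpoint in place.

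Another route involves the dithiothreitol. Certain quinone-like compounds cycle between it and oxygen to generate peroxide, which could oxidize the catalytic cysteine without the compound touching the protein. That requires particular redox chemistry, and enough oxidation to shift melting by a full degree. Nothing described suggests such chemistry, so it is a reason to check unexpected hits rather than to predict them here.

The family should therefore give normal melting curves that essentially overlay vehicle, with the same unfolding transition and shifts centred on zero. Scatter of roughly a few tenths of a degree is reasonable for a well-behaved assay, comfortably below the 1 °C threshold. An isolated well might cross that line through a bubble or dispensing error, but it should not repeat across the three plates. The compounds will be scored, correctly, as non-hits.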